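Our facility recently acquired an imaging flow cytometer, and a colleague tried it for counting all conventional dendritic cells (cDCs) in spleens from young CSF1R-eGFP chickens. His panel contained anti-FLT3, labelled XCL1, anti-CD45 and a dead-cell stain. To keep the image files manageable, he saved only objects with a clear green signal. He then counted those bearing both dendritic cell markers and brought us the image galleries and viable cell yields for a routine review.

The decisive choice was the rule for saving objects. It acts as an eGFP gate, and about 20% of splenic cDCs in this line are eGFP-negative or low even though their surface CSF1R matches the rest. Demanding a strong signal loses still more, because green cDCs are dimmer than FLT3-negative macrophages. Reanalysis cannot recover images that were never stored, so he needs a new acquisition.

1. Remove the green requirement and save a broad leukocyte population, accepting larger files.
2. Select focused single cells, then those negative for the dead-cell stain. Dead cells can bind XCL1 without having XCR1.
3. Retain the CD45-positive cells.
4. Plot FLT3 intensity against XCL1 intensity for every retained cell. The FLT3-high XCR1-positive cluster gives total cDCs.
5. Fix its XCR1 edge using a control containing every stain except XCL1. Fix its FLT3 edge at the base of the separate bright cluster, since counting weakly stained cells would admit macrophage-like and other cells.
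6. Calculate total cDCs as (cluster events ÷ live singlet events) × viable cells recovered from the same suspension.
7. If he wants to describe reporter expression, divide the finished population by eGFP against a non-transgenic control, keeping both parts in the total.

He should then check that almost every FLT3-high cell binds XCL1 and that the final gallery includes a minority with little or no green. A uniformly green gallery suggests that the old saving rule or a threshold is still active. If channels permit, both parts should be confirmed as MHCII-high and negative for KUL01, CD3 and Bu-1. MHCII alone will not exclude macrophage-like cells.

Adding a standard allowance to the first run would be unreliable. Evidence for the size of the loss is sparse, and it may vary with age, so each bird needs its own measurement.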